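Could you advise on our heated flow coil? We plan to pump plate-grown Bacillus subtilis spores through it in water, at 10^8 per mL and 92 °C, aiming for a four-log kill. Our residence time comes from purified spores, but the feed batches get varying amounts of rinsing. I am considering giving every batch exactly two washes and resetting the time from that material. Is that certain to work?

Taking a residence time from purified spores can undertreat your feed, because crude plate-grown spores die more slowly at this density and temperature. But no, your fix is not certain, although it is the first thing to try.

Divide two independent harvests into twice-washed and purified portions, with matching preheating, storage and viable counts. Measure survival in water at 92 °C through four logs, and take the longest time directly from the curves. Write down the wash procedure and hold it constant. Accept the new setting only when counts at the coil outlet confirm the kill.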